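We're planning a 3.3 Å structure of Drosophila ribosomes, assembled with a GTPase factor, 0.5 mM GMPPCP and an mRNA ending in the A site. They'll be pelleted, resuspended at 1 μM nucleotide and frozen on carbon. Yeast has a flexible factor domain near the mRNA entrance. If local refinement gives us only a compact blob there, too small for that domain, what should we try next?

Notice that the blob would lie in a binding site you had left vacant, after exposure to a large excess of a small ligand. Such ligands may take up residence and outlast a wash, and no processing will grow one into a domain.

Your mRNA leaves the entrance free, and GMPPCP resembles the missing RNA. You could lose weeks pursuing supposed flexibility. The mammalian evidence for this is slight, so for flies it needs checking.

Try GMPPCP next, ahead of any further domain fitting, since a nominal 500-fold dilution may not clear it. If the blob is isolated and matches a nucleotide elsewhere in size, look for a stacked base and phosphates near basic residues. Cross-check it and other additives between half-maps. Leaving GMPPCP out, if feasible, should empty the site. If the fit is good, describe a probable artifact of assembly at 0.5 mM.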